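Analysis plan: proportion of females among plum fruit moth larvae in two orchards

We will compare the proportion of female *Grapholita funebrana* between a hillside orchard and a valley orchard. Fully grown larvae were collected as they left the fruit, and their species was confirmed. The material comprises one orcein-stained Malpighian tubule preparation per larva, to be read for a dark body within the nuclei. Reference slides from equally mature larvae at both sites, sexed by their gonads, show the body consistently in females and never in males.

**Basis for assigning sex.** Presence of the body, which is sex chromatin derived from the W chromosome, will be read as female and absence as male. This rule undercounts females where the body dwindles as nuclei become highly polyploid, as it does in fifth-instar *Lobesia botrana*. Our species is *G. funebrana*, which retains a single large body at high ploidy. Although that pattern has not been surveyed widely across populations, the reference slides confirm it at both sites. The ordinary rule therefore applies to these mature larvae.

**Preparation.** Any additional material will be fixed briefly in Carnoy fixative and stained with 1.5% lactic acetic orcein, together with reference tissue of the same stage.

**Reading.**

1. Slides will be coded to conceal the orchard, with the reference slides mixed among them.
2. The reader will examine many intact nuclei per larva, including the large ones.
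3. A body seen consistently across nuclei will define a female, whatever its size.
4. A readable preparation lacking the body will define a male.
5. Only technical failures, such as lost tissue or inadequate staining, will be classed as undetermined.

**Estimation.** For each orchard, we will report the total N, the female count F and the fraction F/N with a 95% binomial confidence interval. If U slides fail, they will remain in the total, and we will report F/N and (F+U)/N as the limits of the sample fraction. No adjustment for hidden females will be applied.

**Comparison.** Female and male counts will be compared between orchards with Fisher's exact test. If there are failed slides, we will check whether assigning them to either sex changes the conclusion. Any difference will be interpreted as a difference in sex ratio among larvae leaving the fruit at these two sites.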